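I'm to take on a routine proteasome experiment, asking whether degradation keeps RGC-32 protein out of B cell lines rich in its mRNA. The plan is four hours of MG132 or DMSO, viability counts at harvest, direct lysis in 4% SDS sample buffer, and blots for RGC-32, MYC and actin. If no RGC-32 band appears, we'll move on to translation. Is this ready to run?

My first thought is an inactive inhibitor, but MYC accumulation will tell me whether it worked.

What bothers me more is looking for a change in something I may be unable to see at either end. If preparation delivers only part of a scarce molecule, its level can climb substantially and still read as zero. RGC-32 could accumulate beneath two empty lanes, and I'd wrongly acquit the proteasome. Neither MYC nor actin tells me how much RGC-32 reaches the gel.

So it isn't ready. SDS alone, even at 4%, underreports this protein in B cells, and 300 mM NaCl can turn an apparent negative into a weak positive.

I'll first split untreated cultures, including a known expresser, and lyse equal pellets with and without that salt. That means 0.6 mL of 5 M NaCl in place of water per 10 mL of buffer. They'll get identical sonication and heating and share a blot. If the gain repeats, I'll check the band by knockdown, then run the MG132 experiment with salt in every lysate.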